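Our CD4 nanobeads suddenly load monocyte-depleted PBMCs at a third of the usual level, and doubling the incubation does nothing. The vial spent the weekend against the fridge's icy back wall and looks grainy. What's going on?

The beads almost certainly froze and aggregated. Ice forces the particles into clumps and can damage the antibody, leaving fewer working beads, which extra incubation can't replace. I'd use a new vial, since this is rarely reversible.

To confirm it, mix the vial gently and compare it with a good one. Nanobeads should look uniform, so grains that persist or settle under clearer liquid are enough to condemn it. If you have DLS, look for a larger, broader size distribution. Then split one cell preparation and label it with the suspect and fresh vials at your usual dose, time and temperature.

- If only the fresh vial works, the old one is damaged. Discard it and check any other reagents stored beside it.
- If both load poorly, check the cells. Stain an unlabelled aliquot for CD3, CD4 and viability, because fewer CD4 T cells will lower the average loading. Also make sure no anti-CD4 stain is going on before the beads, as it can block them.
- If you only recently began depleting monocytes, compare with a depleted baseline. Monocytes carry some CD4 and take up particles, so undepleted PBMCs can give higher readings.

If you can't wait for a replacement, pipette an aliquot gently, let the grains settle, and titrate the upper suspension at one, two and four times your usual volume. Include CD4-negative cells to check for nonspecific sticking, and pass the labelled cells through a 30 to 40 µm strainer before any column. That may do for a noncritical separation, but I wouldn't trust it for quantitative loading, because the concentration and size are now unknown. Avoid hard sonication, which can further damage the antibody. If you just need CD4 T cells, a negative selection kit or flow sorting will get you there.

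Keep the new vial at 2 to 8°C in a box on a middle shelf, away from the wall, with a min/max thermometer beside it.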